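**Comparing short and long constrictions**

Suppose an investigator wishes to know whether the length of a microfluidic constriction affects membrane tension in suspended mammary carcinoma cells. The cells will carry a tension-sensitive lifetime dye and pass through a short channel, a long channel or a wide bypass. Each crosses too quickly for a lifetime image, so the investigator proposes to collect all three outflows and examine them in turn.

A compression-induced rise in Flipper-TR lifetime can be read after fixation. In suspended MCF-7 cells stained alive, it amounts to roughly one part in ten when paraformaldehyde is added at a minute, and is absent when addition comes ten minutes later. Examining living outflows in turn thus confuses channel length with recovery time.

The favoured interpretation is that fixed membranes retain the lipid order imposed by tension, possibly braced by crosslinked proteins. A less likely alternative is that swollen or porous cells react differently to the fixative.

Begin by confirming, in the line at hand, that cells in 0.5× PBS outread those in 1× PBS both alive and when fixed at the matching time. Next, incubate living cells in 1 µM dye for 40 minutes at 37 °C. Collect each outflow briefly and, one minute after passage, fix in 4% paraformaldehyde for 15 minutes at room temperature. After two PBS rinses, attach the cells to poly-L-lysine and obtain the main component of a double-exponential fit at the equator. These values support relative comparisons only.

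Where the osmotic test holds up, the investigator should fix all three outflows at the same short delay and express both constrictions against the bypass.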